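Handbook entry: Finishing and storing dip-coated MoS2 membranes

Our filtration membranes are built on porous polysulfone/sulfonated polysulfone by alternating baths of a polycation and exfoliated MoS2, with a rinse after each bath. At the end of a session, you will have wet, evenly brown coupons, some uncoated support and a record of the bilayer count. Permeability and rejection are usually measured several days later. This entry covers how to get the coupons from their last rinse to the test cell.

These coatings have never been dried, and charge attraction alone may not hold them. Placed straight in water, they can partly float off.

1. After the last rinse, heat the coupons at 60 °C for 10 minutes. This is the essential step, and it probably works by drawing film and support closer together.
2. Remove them before they dry completely, because a dehydrated support loses its permeability. Expect the brief treatment to cost about a fifth of the permeability with a nanosheet polycation, or twice that with free polymer, which seems to allow more restacking.
3. Only now put them in storage water, since the film needs securing before it soaks.
4. Soak an undried coupon too, and compare them for brown flakes or bare patches. The adhesion evidence is only visual and covers one support and one drying condition.
5. Measure steady-state polyethylene glycol rejection before and after storage, because a damaged coating also passes water quickly.

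Never apply this treatment to spacer-free, vacuum-filtered MoS2, which restacks irreversibly on drying.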